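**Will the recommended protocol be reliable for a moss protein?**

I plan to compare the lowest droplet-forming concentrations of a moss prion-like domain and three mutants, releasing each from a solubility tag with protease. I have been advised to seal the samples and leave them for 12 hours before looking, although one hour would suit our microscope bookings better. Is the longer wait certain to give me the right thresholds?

No, but it is the right starting point. The purified FUS prion-like domain can stay clear for around 10 hours after tag removal at 20°C, then produce droplets at about 12. Scoring such a protein at one hour makes concentrations that will condense look too dilute. For your moss domain, treat the length of any lag as unknown.

1. Concentrate all four proteins with their tags on, in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA.
2. Make a concentration series of each, going up to about 300 µM for weak interactors.
3. Add 1 µM protease, load the chambers and seal them at once, because water loss raises the protein concentration.
4. Check digestion in a separate aliquot after about 30 minutes.
5. Hold the chambers at 20°C and image each one 12 hours after protease addition. This shared late reading matters most.
6. State the incubation time beside every threshold. The values are apparent thresholds, since condensation may not have finished.

The FUS delay probably reflects the energy barrier to starting a droplet. The alternative is that oxidation, aging or drying must change the sample first, so that a late reading describes altered material.

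Because your protein is a different one, include a small seeded comparison. Take a concentration that condenses late, cleave a fresh portion and add a trace of preformed droplets. Watch it beside an unseeded control for two hours. Seeds that fail to grow are a reason to check cleavage, oxidation and evaporation. If nucleation is the slow step, expect prompt growth in the seeded sample alone. With that result, keep the long incubation, extend it equally for all four proteins if their thresholds are still falling, and report the time you use.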